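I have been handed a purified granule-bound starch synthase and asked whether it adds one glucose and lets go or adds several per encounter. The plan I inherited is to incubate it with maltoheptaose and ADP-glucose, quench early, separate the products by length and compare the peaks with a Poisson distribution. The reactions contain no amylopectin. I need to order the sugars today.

Maltoheptaose alone won't settle this. Poisson statistics assume that products react like their acceptor, but the barley enzyme becomes roughly threefold faster, and apparently processive, at about eight glucoses. Faster re-extension could therefore fool me. That threshold rests on one enzyme, so I'll locate mine by measuring rates across lengths at equal, subsaturating molarity. Then I'll run an acceptor at or above the jump alongside maltotriose, comparing both with a one-addition-per-encounter simulation built from those rates. Multiple additions whose share of products stays positive toward zero conversion would support processivity at that length.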